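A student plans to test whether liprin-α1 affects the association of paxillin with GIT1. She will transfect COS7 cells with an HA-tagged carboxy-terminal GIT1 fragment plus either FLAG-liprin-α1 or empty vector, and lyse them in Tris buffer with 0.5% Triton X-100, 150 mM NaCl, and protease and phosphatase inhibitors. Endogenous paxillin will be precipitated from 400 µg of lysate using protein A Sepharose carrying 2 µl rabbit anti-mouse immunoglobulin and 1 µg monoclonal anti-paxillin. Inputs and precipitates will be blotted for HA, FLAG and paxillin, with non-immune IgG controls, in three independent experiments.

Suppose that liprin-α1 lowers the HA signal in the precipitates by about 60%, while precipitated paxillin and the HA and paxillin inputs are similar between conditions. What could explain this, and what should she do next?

The obvious reading is that liprin-α1 competes with paxillin for the GIT1 fragment. Both proteins bind the carboxy-terminal region of GIT1, so excess liprin-α1 could cover the paxillin site, alter its conformation or hold the fragment in a separate complex.

That reading would fail if co-transfection had lowered expression of the fragment, or if less paxillin had been recovered. The similar HA inputs, paxillin inputs and precipitated paxillin exclude these as explanations for a 60% drop. Antibody chains can appear on blots of precipitates, but the same amounts are used in both conditions, and the non-immune IgG lanes would reveal them, along with any fragment sticking to the beads.

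She should quantify HA relative to precipitated paxillin across the three experiments and inspect the FLAG blot. Mutually exclusive binding predicts little or no liprin-α1 in the paxillin precipitates. Next, she should titrate liprin-α1 and precipitate the HA fragment, expecting bound liprin-α1 to rise as bound paxillin falls. A liprin-α1 construct lacking the GIT1-binding region should have no effect. Competition between purified proteins would test whether the effect is direct, and experiments with full-length GIT1 would show whether it extends beyond the fragment.

The straightforward interpretation holds: overexpressed liprin-α1 reduces the association of paxillin with the GIT1 fragment, and competition for GIT1 is the most likely mechanism.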